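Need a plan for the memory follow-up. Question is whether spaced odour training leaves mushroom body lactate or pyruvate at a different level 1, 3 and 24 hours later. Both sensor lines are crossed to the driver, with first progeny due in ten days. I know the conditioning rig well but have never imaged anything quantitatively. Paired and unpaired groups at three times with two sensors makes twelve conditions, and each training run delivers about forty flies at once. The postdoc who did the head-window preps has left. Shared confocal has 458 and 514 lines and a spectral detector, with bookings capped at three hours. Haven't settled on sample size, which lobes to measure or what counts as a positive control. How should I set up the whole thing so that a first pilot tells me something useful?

Use fixed brains. Resting Laconic and Pyronic differences can survive brief cold fixation, so you can collect each time point on schedule without head windows. Fixation may shrink a small training effect, so validate the prep first, then try just Pyronic, paired versus unpaired, at 1 hour.

Spend the ten days practising dissections. Dissect quickly in PBS with equal delays, fix in ice-cold 4% paraformaldehyde for 30 minutes, rinse and mount identically. For positive controls, bathe fresh brains in 40 mM lactate (Laconic) or 10 mM pyruvate (Pyronic) versus PBS, then fix. Without a shift, a null is uninterpretable. Image the same day, or store dark at 4°C with controls to check stability.

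Excite at 458 nm and collect about 470 to 500 and 525 to 570 nm simultaneously, keeping settings constant and unmixing background spectrally. Use 514 only to check Venus. mTFP/Venus rises with the metabolite in both sensors. Make the vertical lobes your primary region, given their role in long-term memory, and measure the medial lobes separately, taking one value per lobe per brain.

Stagger training runs to match circadian time at collection, interleave coded groups, and test spare flies for 24 hour memory. Aim for six per group across three days, then use that scatter to size the study, probably at 10 to 15 per condition across several training runs. Once this works, add 3 and 24 hours, then Laconic. Set up fresh crosses weekly so ages stay matched.

If controls fail or levels stay flat, ask the postdoc for a video call on head windows. Expect six to eight live flies per booking, and measure the initial pyruvate rise in 5 mM azide, because consumption can change while resting levels stay flat.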